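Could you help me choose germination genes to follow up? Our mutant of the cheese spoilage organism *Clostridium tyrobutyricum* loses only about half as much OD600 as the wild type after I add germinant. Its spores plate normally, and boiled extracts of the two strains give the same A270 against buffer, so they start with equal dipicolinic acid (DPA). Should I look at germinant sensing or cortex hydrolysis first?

I would settle the DPA content before either. Spores lacking DPA start dimmer and may lose only half the usual OD600 while germinating. Your matching extracts leave that possibility open, since unrelated compounds can give high A270 without any boiling. The evidence comes from *C. difficile*, so test whether it applies to yours.

Start with three independent preparations per strain, and give each its own unboiled control. Hold paired aliquots (about 2 × 10^7 spores in 1 ml) for an hour, one boiling and one at 37°C. Spin them down and calculate ΔA270 = boiled − unboiled, keeping both raw values.

Next, confirm with terbium. Combine 10 µl of each supernatant with 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride. After 15 minutes, excite at 270 nm and read at 545 nm alongside matched standards. Believe this assay over absorbance if it recovers added DPA.

If DPA is normal, pursue the germination genes. If it is absent, sporulate with 100 µg/ml DPA. Rescue points toward synthesis, while failure tentatively implicates uptake.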